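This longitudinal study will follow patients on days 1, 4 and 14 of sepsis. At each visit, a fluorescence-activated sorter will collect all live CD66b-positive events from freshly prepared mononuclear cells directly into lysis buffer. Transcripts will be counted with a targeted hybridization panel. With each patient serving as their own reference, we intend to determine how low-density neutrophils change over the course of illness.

**Primary sort.** The collection gate will be narrowed to CD66b-high CD14⁻ cells. An inclusive gate can also admit the CD66b-low CD14⁺ monocytic cells that may circulate in sepsis, and reanalysis for CD66b alone would still look pure. Pairing visits offers no protection, because the proportions may shift within a patient.

**Procedure at each visit**

1. Operators will label CD14, CD66b, CD15, CD33, CD11b and HLA-DR and add a dead-cell stain.
2. They will exclude dead cells and doublets, retain monocyte scatter and inspect CD66b and CD14 together. Positive cutoffs will come from fluorescence-minus-one controls, while the visible clusters will guide the division between dim and bright. CD15 will only corroborate identity, given its unreliable separation in sepsis.
3. They will log both subset frequencies in the input and in a sorted aliquot collected without lysis.

**Samples collected with the inclusive gate.** These will be analyzed separately as CD66b⁺ mononuclear-layer cells, with subset percentages attached or a statement that both lineages may be present. For monocytic fraction f and relative RNA yield per cell r, the monocytic contribution is fr/(fr + 1 − f). If r were 3, a rise in f from 0.05 to 0.25 would lift that contribution from about a seventh to half, which could resemble neutrophil reprogramming. We will fit the time effect with and without f, and examine whether VCAN and CSF1R rise and fall with it.

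**Terminology.** Since no T-cell suppression assay is planned, resemblance to myeloid-derived suppressor cells will be reported as phenotype only. Granulocytic cells may be called PMN-MDSC-like, and HLA-DR-low monocytic cells M-MDSC-like.

**Uncertainty.** The supporting evidence is slight and comes from bead selection, leaving the size of the effect on our sorter unknown. We will review the earliest patients' plots and examine CD14⁺CD66b⁺ events microscopically to distinguish single cells from adherent pairs.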